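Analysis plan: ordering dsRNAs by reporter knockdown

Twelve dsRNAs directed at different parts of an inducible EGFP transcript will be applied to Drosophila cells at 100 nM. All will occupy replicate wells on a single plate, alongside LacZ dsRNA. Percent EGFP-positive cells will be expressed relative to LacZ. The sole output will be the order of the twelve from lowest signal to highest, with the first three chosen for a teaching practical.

The LacZ wells will serve as the reference without further validation. A control dsRNA can reduce reporter expression in these cells, which matters when equality with the control is taken to mean that expression is untouched. This study asks only for an order within one plate. Every value will be divided by the same positive number, so a low LacZ signal cannot move one dsRNA past another.

All wells will receive identical induction and be analysed with one fluorescence gate. Wells below a preset minimum cell count will be excluded. For each dsRNA, the score will be its mean percent positive divided by the mean percent positive of the LacZ wells. Scores will be labelled as relative to LacZ and sorted in ascending order, with individual wells plotted so that near ties are visible. Exact ties will be settled by lower median cell intensity.

The three dsRNAs with the lowest scores will be selected for the practical.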